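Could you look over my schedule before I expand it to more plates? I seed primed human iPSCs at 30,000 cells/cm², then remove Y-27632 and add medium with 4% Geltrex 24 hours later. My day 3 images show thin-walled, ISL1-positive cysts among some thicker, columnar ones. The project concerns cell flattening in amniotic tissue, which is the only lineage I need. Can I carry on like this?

The lineages in these cultures depend on when the matrix arrives. Waiting 24 hours is a problem if you want germ cell-like cells, which call for an overlay at about 2 hours, with Y-27632 retained. You need only amniotic tissue, and the later overlay suits that, so carry on.

Mix the 4% Geltrex cold, add it at 24 hours as you withdraw the inhibitor, and renew it daily. Measure cell height in the ISL1-positive cysts. The columnar ones are probably epiblast-like, are expected on this schedule, and should be scored separately.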